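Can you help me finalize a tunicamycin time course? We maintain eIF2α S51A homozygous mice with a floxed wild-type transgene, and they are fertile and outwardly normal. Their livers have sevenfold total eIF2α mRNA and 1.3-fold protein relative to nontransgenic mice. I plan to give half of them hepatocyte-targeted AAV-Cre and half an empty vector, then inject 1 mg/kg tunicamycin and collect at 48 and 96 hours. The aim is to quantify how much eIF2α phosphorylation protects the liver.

Run as written, this could make phosphorylation look unimportant, because both groups may suffer lethal liver injury. Your empty-vector mice may be partial mutants despite their health. With a protein fold change R, their wild-type share is roughly (R − 1)/R, or 23%, against a heterozygote's nominal 50%. That assumes unchanged mutant protein, and nobody knows the safe threshold.

Above all, add heterozygous littermates carrying the transgene. Give each genotype Cre or empty vector, use empty-vector heterozygotes as the reference, and report rescued homozygotes as their own group.

Evidence across lines is limited, so pilot these four groups over your intended duration, monitoring frequently and applying humane endpoints. Compare eIF2α phosphorylation, CHOP induction, ALT, AST, TUNEL, and cleaved caspase-3. Incomplete rescue may merely postpone damage.

Plan initially to harvest at 24 hours or sooner, since homozygotes may not reach 96 hours. Keeping the late samples means piloting a lower dose. Count rescued homozygotes as controls only if they prove equal to heterozygotes in signaling, injury, and survival.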